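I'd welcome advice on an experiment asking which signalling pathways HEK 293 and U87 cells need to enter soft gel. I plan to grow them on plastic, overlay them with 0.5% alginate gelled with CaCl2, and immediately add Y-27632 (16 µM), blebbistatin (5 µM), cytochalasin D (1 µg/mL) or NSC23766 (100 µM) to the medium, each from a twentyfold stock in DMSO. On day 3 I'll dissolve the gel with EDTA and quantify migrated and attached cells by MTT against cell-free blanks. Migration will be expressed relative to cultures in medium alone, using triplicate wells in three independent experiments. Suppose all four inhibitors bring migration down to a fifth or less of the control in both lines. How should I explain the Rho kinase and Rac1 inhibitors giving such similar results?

A twentyfold stock in DMSO puts 5% DMSO in every inhibitor well, while your control in medium alone has none. Cells are usually kept at about 0.1 to 0.5%. Three days at 5% would be expected to suppress growth, disturb the cytoskeleton and kill many cells in both lines. Because MTT measures metabolically active cells, all of this would lower the signal from the gel and look like reduced migration. Cell-free blanks cannot correct for it.

Rho kinase and Rac1 could both be needed for gel entry, since contraction and protrusion cooperate. However, the solvent alone could plausibly produce the whole drop, and it would do so with all four drugs in both lines. A low MTT signal from the attached cells would support toxicity, although normalising to that signal would not rescue the comparison, since surviving cells may also move poorly.

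Use roughly thousandfold stocks for blebbistatin and cytochalasin D, and dissolve Y-27632 and NSC23766 in water. Match DMSO at about 0.1% in every well, including the control, and check viability on day 3. A 5% DMSO-only arm would show how much the solvent does by itself.

I would not give the similarity a signalling explanation. The likeliest cause is the shared 5% DMSO, and you need the vehicle-matched experiment to learn whether either pathway is required.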